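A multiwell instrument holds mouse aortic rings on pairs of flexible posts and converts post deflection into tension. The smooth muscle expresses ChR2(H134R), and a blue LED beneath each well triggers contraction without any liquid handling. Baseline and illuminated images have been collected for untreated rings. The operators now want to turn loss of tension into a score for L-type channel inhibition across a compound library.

Most people would first drive the LEDs hard to maximize deflection. To see why that fails, follow the calcium.

Dim light depolarizes the muscle and opens L-type channels. Brighter light apparently supplies enough calcium through ChR2 itself, although this route is inferred from drug responses. With or without a blocker, tension at intensity I follows

T = Tmax/[1 + (EL50/I)^s],

where EL50 is the half-maximal intensity and s is the slope. Complete block raises EL50 roughly tenfold but hardly alters Tmax. As I grows, both denominators approach one, so

B = 1 − T(blocked)/T(control)

falls toward zero. Since B is the score a perfect blocker earns, the assay needs light dim enough to keep B near one.

Therefore, measure irradiance at the rings and collect seven-minute plateaus across 0.01 to 7 mW/mm², sampling closely below 0.2, with and without 1 µM nifedipine. Verify that this dose nearly abolishes KCl contraction. Fit both curves, and screen fresh rings below the highest intensity where B ≥ 0.95. Above 0.1 mW/mm², also verify stable intracellular pH, because ChR2 conducts protons and can alkalinize cells.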